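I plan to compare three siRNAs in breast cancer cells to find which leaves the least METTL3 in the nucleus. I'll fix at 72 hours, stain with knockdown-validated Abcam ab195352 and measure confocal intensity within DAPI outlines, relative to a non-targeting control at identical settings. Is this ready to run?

Most people would ask whether the staining is specific, but the knockdown validation covers that. A subtler issue is that you infer amount from binding, which undercounts any molecules whose recognition site is obstructed. Warm fixation of trypanosome parasites, for example, can erase staining of proteins under their coat, probably by sealing it over them.

Something comparable may explain why ab195352 barely stains cytoplasmic METTL3, and why distribution studies need Proteintech 15073-1-AP, checked against fractionation and tagged protein. To mislead you, though, the overlooked pool must contribute to the quantity you want. Your cytoplasm may well look falsely empty, but you are ranking siRNAs by what remains in the nucleus, which this antibody stains well. Go ahead with ab195352 and compare background-subtracted nuclear intensities as planned.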